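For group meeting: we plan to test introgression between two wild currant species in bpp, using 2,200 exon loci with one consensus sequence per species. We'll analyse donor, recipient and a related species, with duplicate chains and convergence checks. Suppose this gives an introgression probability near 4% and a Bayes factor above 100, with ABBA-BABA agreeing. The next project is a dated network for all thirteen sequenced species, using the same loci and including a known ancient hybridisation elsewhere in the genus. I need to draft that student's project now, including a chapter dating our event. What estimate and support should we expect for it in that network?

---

The tempting forecast is 4% again, with tighter intervals. Duplicate chains should catch poor mixing, and 2,200 loci give plenty of information, but neither shows that the small model describes the right history.

What does the preparation do to the signal? Making a consensus can merge two alleles into a haplotype that never existed, or hide collapsed paralogues. Exons also bring selection and uneven rates, and rate differences between lineages can mislead both a clock model and ABBA-BABA. These errors would largely travel into the larger analysis, so they threaten the interpretation without necessarily changing the number.

Cutting the genus down to three species does more than save computing time. It forces any ancestry from omitted lineages onto the few branches left. If the ancient hybridisation contributed unequally to these species, or an omitted relative was the real donor, a small introgression edge may be the only way to absorb it. The Bayes factor then says that this edge beats a plain tree, and ABBA-BABA detects the same asymmetry without identifying its source. An ancient event wholly outside their ancestry would be harmless, but being placed elsewhere in the genus does not quite establish that.

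With thirteen species, those loci gain other explanations, and ancestral times and population sizes are better constrained. A 4% contribution could easily be reassigned. As it approaches zero, its date becomes unidentifiable and mostly reflects the prior.

I would therefore plan for an estimate below 4%, possibly indistinguishable from zero, with support that may vanish. I am confident that the original Bayes factor is not transferable, though much less sure that the event will disappear. I would write the chapter as a test of whether the event survives, comparing the full network with and without that edge while retaining the ancient hybridisation, and make dating conditional on the result.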